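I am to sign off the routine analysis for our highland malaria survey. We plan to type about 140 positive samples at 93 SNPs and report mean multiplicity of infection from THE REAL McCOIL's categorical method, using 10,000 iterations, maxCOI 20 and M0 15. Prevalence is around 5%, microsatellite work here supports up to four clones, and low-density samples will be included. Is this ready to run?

Most of the values this model is allowed to choose, including the one it starts from, lie beyond anything credible here. My instinct says that spare room costs nothing, but that assumes the fit will always find its way to the right region. When nearly all true counts sit at the minimum, errors can hardly cancel, and a few large ones will pull up the average.

Our infections should mostly be single clones, and the low-density ones may have many gaps. Those are vulnerable samples: under a generous cap, this method can assign them counts well above ten without one heterozygous call. Samples rich in minor alleles are also at risk. The evidence is simulated, and I can't tell whether allele-frequency estimation or poor convergence is responsible. Most runs may be fine, but a bad one would have us reporting superinfection that isn't there.

So the script needs changing first. I'll lower maxCOI to 4 on the strength of the microsatellites and set M0 to 2. I'll list missing, heterozygous and homozygous minor-allele fractions for every sample, then repeat with a cap of 9 and different starts. Jumps in homozygous samples will count as artifacts. I'll raise the final cap if samples reaching it have enough heterozygosity to support more clones.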